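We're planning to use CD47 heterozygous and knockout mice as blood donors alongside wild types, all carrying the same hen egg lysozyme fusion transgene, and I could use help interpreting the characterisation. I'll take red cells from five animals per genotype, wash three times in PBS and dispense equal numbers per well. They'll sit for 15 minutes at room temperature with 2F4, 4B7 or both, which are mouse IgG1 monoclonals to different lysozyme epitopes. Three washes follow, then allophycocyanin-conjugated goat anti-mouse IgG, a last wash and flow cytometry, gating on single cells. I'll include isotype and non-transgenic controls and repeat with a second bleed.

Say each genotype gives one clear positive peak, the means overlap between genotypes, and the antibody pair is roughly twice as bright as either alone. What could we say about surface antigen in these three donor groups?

Could limited antibody be hiding a difference? Incomplete saturation alone would not, because the same concentration and incubation time label the same fraction of sites in each genotype, so brightness still tracks antigen. The cells would have to use up most of the antibody, which is unlikely at ordinary staining concentrations and cell numbers. The doubling with the pair also shows that the secondary and detector have room to report more binding, and fits two independently accessible epitopes.

You could say that all three donor groups express the antigen throughout their red cell populations at comparable surface levels, with no detectable effect of CD47 genotype on binding at either epitope.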